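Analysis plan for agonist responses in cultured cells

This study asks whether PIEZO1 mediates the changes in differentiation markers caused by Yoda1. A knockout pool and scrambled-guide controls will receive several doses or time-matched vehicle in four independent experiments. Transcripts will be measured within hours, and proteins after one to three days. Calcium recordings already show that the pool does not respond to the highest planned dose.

Dependence will be estimated separately for every endpoint, because calcium loss does not guarantee loss of slower effects. These often disappear but can partly persist, and conflicting reports make checking our cells necessary.

We will report R = log(treated/vehicle in knockout) / log(treated/vehicle in control), where zero denotes full dependence and one denotes none, with confidence intervals and experiment-matched genotype-by-treatment tests. Mechanistic claims will require strong control responses and low R, and will cover only the eliminated portion. No residual will be termed off-target unless it persists in validated null clones.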